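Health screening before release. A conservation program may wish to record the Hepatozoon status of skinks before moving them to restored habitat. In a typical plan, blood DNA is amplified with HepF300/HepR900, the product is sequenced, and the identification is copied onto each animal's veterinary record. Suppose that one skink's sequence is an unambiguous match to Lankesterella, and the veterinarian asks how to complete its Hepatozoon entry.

Identifying one parasite does not exclude another. In Podarcis, on limited evidence, animals that also carry Hepatozoon can yield clean Lankesterella or Schellackia sequences, and the same precaution belongs in skink screening. The provisional entry is "eimeriorinid present, Hepatozoon undetermined". Examine the extract by melt-curve qPCR using JM4_F/JM5_R, with a blank and a known Hepatozoon positive to mark the diagnostic peak near 81°C. Amplification by itself may reflect Lankesterella. When both controls perform correctly, amend the record to "co-infected" if the Hepatozoon peak appears, or to "Hepatozoon not detected" if it is missing.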